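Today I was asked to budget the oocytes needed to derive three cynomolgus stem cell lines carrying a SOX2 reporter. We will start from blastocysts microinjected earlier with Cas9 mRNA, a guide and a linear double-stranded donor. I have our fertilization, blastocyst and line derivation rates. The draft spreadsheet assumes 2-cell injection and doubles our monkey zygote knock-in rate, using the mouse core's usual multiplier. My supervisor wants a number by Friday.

Monkey knock-in yield generally drops once the zygote divides, so that multiplier points the wrong way and would leave us short of lines. Waiting for four cells would be worse still. I will specify injection at two pronuclei and restore our zygote rate. Oocytes needed, on average, equal three divided by the product of the fertilization rate, positive blastocysts per injected zygote and derivation rate. For extra yield, I will add transient CasRx knockdown of POLQ to limit competing repair. The evidence is slim, so I will budget no gain until control-guide comparisons within our collections support it.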